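A root DNA extract with an A260/280 ratio near 1.1 looks fit for the bin. Made with an inhibitor-removing soil kit, it can still amplify fungal targets, since contaminants that absorb ultraviolet light needn't stop polymerase.

Likewise, a sequence fragment with a mismatched tip can correctly bridge a genome assembly gap, because the tip belongs to another copy of a repeat. Demanding perfect overlaps, like demanding perfect ratios, rejects imperfect candidates before they can prove adequate.

Exercise.

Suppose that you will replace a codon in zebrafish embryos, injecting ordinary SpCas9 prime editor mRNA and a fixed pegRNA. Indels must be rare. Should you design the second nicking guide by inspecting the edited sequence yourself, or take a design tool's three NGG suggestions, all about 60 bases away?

Solution. The tool's PAM requirement is another demand for perfection. It may exclude guides that recognise only the edited sequence and therefore nick late (PE3b). Its distant suggestions also nick unedited DNA, risking avoidable indels.

Inspect the sequence yourself, because SpCas9's weak recognition of NAG can suffice for a second nick. Evidence is sparse, and usefulness in fish remains a possibility to check. On the strand opposite the pegRNA protospacer, list NGG and NAG targets whose protospacer the edit changes or whose PAM it creates. Test these first, sequencing replicate embryo pools beside uninjected and pegRNA-only controls. Look for increased editing with acceptable indels, and turn to the distant guides only if no candidate delivers both.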